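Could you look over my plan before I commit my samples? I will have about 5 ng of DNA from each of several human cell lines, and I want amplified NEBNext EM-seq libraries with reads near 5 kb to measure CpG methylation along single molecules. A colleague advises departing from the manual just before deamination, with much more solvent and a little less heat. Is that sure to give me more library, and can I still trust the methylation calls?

Yes. For your chemistry, input and read length, denaturing in about 67% formamide at 80 °C gives more library, and the methylation values agree well with short-read EM-seq. The manual's 20% formamide at 85 °C would still produce a library, but there would be less of it, and you could easily put that down to having only 5 ng.

Here is how to proceed.

1. Ligate adapters to your long fragments, carry out TET2 oxidation and clean up on beads.
2. Recover the DNA in 6.6 µL of elution buffer.
3. Mix in 13.4 µL of formamide, making 20 µL. This proportion and the lower temperature are the changes that matter.
4. Hold the tubes at 80 °C for 10 minutes, then move them straight onto ice.
5. Add the APOBEC reagents to the same tubes, bringing each to 100 µL. Do not purify first. The formamide falls to about 13%, which the enzyme tolerates.
6. Complete deamination, clean up, and amplify with a uracil-tolerant polymerase under conditions suited to long products. Check the amount and size of each library before sequencing.

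Libraries prepared this way also have longer reads, cover more CpGs and contain fewer duplicates, although sequencing output is slightly lower. Those differences may not all come from denaturation, so make yield the benefit you plan around.

My answer covers roughly 1–50 ng with your present reagents. If you later drop below 1 ng, change enzymes, shrink the deamination reaction or move well above 10 kb, compare the two conditions in triplicate. Add an unmethylated spike-in of similar length before ligation, split after oxidation, and match the cleanups and non-saturating PCR cycles. Switch if you get more long library with nearly complete spike-in conversion.

Your current samples need no such comparison, so go ahead with 67% formamide at 80 °C.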